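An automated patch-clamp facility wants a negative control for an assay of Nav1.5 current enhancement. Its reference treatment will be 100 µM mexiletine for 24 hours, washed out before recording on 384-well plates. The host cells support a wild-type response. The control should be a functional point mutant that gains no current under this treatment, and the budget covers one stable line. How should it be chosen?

The job calls for a target that ignores a drug, but insensitivity is always defined by a particular effect. A mutant selected for resisting one effect may respond to a second, because the drug can use other contacts when the protein is in another state.

The familiar resistant mutant here is F1760A, which weakens acute block. Enhancement probably arises during trafficking, when Y1767 may turn toward a side opening of the pore and hold mexiletine away from F1760. An F1760A control would gain current, and the facility might discard good plates as faulty.

The line to build is Y1767A, since this substitution removes mexiletine's chronic enhancement while F1760A does not. The evidence covers only one concentration, so validate the construct by transient transfection before paying for the line. Split Y1767A and wild-type transfections between drug and vehicle, incubate for 24 hours and wash out. Record in about 15 mM sodium, holding near −140 mV with full availability confirmed. Accept the construct if its treated-to-vehicle ratio lies close to one and clearly below that of wild type.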